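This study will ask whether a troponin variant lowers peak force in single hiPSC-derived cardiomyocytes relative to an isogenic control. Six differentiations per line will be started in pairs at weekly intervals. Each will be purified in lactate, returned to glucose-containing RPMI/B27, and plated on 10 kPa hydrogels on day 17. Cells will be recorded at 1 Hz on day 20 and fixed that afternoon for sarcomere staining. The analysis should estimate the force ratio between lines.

**Culture medium.** The return to glucose becomes a concern when isolated, lactate-purified cardiomyocytes are followed on gels for weeks. They can look stronger at first, then lose force and drop out before cells kept in lactate do. Laboratories report differing outcomes, so such studies should compare both media locally up to their last time point. Here, although collection spans six weeks, every cell is measured once on a soft gel and fixed on day 20. A later decline cannot enter these data, and glucose medium is appropriate.

**Outcome.** The primary outcome will be peak traction force per cell. Eligible cells must be single, attached and following the pacing. An analyst blind to genotype will apply these rules and report exclusions for each line.

**Estimation.** We will average log force within each line and differentiation, then subtract control from variant within each weekly pair. Exponentiating the mean of the six differences, and its 95% t interval, will give the geometric mean force ratio and its uncertainty.

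Both lines will receive the standard glucose medium, and the study will proceed as scheduled.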